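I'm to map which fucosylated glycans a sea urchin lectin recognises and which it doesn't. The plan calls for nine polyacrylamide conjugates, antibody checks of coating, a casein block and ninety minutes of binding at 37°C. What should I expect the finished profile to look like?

I'd be seeing each sugar in only one borrowed setting. Binding can depend on how the surroundings hold a group, so being there may not suffice. I remember that a fucose helps one antitrypsin variant engage elastase, but stops helping when its chain's ends are trimmed, probably because it acts by positioning them.

My polymer might likewise leave a sugar intact but useless, perhaps out of reach. So the profile could come out too narrow, though the evidence is too thin to say where.

A glycan blank on one carrier can bind on another, whatever the coating check says. I'll order all nine on albumin as well, coat both sets at about 10 µg/ml with bare-carrier controls, and run 4°C alongside 37°C. Negatives stay unresolved until I've also tried phenotyped saliva.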